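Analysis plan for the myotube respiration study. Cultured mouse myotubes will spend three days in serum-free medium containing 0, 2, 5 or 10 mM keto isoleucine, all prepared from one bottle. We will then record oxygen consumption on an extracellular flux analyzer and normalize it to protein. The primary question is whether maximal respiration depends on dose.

Riboflavin will first be quantified by standard addition in every finished medium, fresh and after three cell-free days in the incubator. Keto isoleucine can deplete this precursor of respiratory cofactors, so our dose series could conceal a vitamin gradient. The top dose might lose more than half, though evidence is sparse and the biological consequence is unknown. Thiamine cannot serve as the check, since it remains essentially level despite adduct formation. If riboflavin differences exceed assay variability, we will add groups with riboflavin restored, confirmed by assay, before attributing respiratory changes directly to the keto acid.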